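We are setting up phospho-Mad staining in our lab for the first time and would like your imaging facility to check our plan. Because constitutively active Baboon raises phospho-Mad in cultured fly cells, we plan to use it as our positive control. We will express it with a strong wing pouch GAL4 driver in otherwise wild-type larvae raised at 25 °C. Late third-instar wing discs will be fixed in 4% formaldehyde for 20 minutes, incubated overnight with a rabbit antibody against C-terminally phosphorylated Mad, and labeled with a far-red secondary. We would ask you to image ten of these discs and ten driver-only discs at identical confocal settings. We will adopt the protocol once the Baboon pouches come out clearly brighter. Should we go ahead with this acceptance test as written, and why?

My first thought is that a positive control must be dependable in the tissue being stained, and the evidence for this one comes from cultured cells. Baboon is the Activin-branch receptor, whose usual substrate is Smad2, whereas Mad in the wing disc is phosphorylated mainly by Thickveins in response to Dpp.

Suppose the Baboon pouches came out no brighter. Would I blame the staining? The fixation and overnight incubation should preserve and reach this epitope in such thin tissue, far-red background is low, and a strong driver should work well at 25 °C. Identical settings make the comparison fair.

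I cannot dismiss the biology so easily. These larvae have normal Smad2, which could outcompete Mad for activated Baboon, and the balance of receptor and substrates may differ from that in culture. Excess Baboon might also compete with Thickveins for their shared partner, Punt. Phospho-Mad could therefore stay level or even fall, and you would reject a perfectly good protocol.

And if the pouches were brighter? That would be encouraging, but activated Baboon can alter growth, and thicker or folded tissue could look brighter too. Brightness alone would not establish specificity.

That brings me to the driver-only discs, which already contain a better test. Working staining should reveal nuclear phospho-Mad in two stripes flanking the anteroposterior boundary, with a trough in the Dpp-producing cells and a decline toward the edges. Nonspecific binding is very unlikely to mimic that pattern.

So I would not go ahead with the acceptance test as written. Keep the staining protocol, accept it on that endogenous pattern, and use constitutively active Thickveins with the same driver as your induced positive control. I am quite confident you will see the stripes in controls and strong pouch-wide nuclear signal with Thickveins, while I would not count on any increase with Baboon.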